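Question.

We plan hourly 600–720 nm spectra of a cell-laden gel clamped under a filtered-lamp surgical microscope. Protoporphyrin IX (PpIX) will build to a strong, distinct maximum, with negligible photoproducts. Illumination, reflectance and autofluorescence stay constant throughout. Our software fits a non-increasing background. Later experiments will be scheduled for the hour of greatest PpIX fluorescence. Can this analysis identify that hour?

Model answer. The background is restricted in advance, and when such a restriction is wrong, the fitted amplitudes take up the error. Here that may well happen. Leaked lamp light can outweigh autofluorescence and tilt the background upward, probably making weak PpIX read low. Measuring small amounts would call for a slope of either sign.

To move the maximum, however, the error would have to reorder the time points. Every spectrum here contains the same background, and only PpIX changes. More PpIX therefore still gives a larger fitted amplitude, even if the values are biased. Run the existing analysis, plot amplitude against time, and schedule the experiments for the highest point.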